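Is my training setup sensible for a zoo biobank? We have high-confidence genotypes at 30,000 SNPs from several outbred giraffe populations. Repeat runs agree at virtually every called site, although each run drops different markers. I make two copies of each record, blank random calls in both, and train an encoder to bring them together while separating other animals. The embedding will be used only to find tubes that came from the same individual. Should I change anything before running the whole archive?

**Best answer:** Keep your setup.

There is a similar job for which blanking alone works poorly, namely learning a population map that places unseen animals near others of the same ancestry. For that, you would mainly use unflagged one-allele changes. The suspected reason, which has not been established, is that untouched visible calls let the network recognize individuals without learning what relatives share.

Recognizing individuals is your entire purpose, though. Your real duplicates differ in which calls are missing and agree elsewhere, just as your training pairs do. Heavy flipping would encourage tolerance of the very differences that separate a giraffe from its sibling.

Choose blanking rates that cover the missingness in your runs. Hold out entire animals with their repeat runs, and set a distance threshold using known duplicates and close relatives. Then retrieve each tube's nearest neighbors and confirm candidates by direct concordance, which is the number of matching calls divided by the number of sites called in both. Rerun tubes with too little overlap to judge.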